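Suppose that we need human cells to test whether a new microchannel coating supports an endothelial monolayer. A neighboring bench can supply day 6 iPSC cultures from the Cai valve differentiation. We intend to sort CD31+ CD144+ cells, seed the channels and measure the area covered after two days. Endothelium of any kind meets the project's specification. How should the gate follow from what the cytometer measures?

Each fluorescence signal reflects antibody bound to a cell. Endocardial and vascular cells both carry CD31 and CD144, so a double-positive event identifies endothelium and leaves its subtype open. In human fetal heart, LEPR RNA favors endocardium and CLDN5 RNA favors vessels, and this culture's pool expresses both markers. A project needing endocardium would therefore try a LEPR+ CLDN5− gate and verify it with independent genes.

Here the specification accepts any endothelium. It follows that every live double-positive cell qualifies, and further splitting would discard usable material. Collect the whole CD31+ CD144+ population and seed the channels.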